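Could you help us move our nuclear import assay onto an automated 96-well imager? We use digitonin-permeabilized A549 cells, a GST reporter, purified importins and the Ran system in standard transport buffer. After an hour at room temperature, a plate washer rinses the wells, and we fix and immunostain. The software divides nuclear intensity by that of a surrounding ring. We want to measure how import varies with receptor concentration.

Your ring samples cytoplasmic remnants, where adsorbed reporter can survive rinsing and flatten the response curve. Dispense transport mix containing 0.01% Triton X-100, which can limit adsorption while preserving import. This rests on sparse evidence, so first compare wells containing Triton, 1% BSA or neither at identical settings. After the hour, check exclusion of reporter-sized dextran and of PARP antibody, omitting staining detergent. Wells given 0.25% Triton should stain. Keep the trace detergent if it is cleanest and nuclei stay sealed. Otherwise, use the full 1% BSA.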